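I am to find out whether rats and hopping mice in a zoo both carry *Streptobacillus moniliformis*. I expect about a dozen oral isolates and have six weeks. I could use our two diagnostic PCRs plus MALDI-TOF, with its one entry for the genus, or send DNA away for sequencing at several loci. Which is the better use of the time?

The first option has me choosing a name from a list of one. Whenever a signature has been compared with few alternatives, unexamined groups may share it and swell the count. I remember that mouse T cells with little surface receptor slip into counts of innate lymphoid cells, because both carry the same reporter, and it takes another marker to reveal them.

My intruder would be a sister species sharing protein peaks and primer sites. I might report one bacterium in both hosts when there are two. Poor scores for distant relatives are no comfort, since a strain with around 89% genome identity can still reach 2.0 and pass both PCRs. That combination gives me only the genus.

Other labs get mixed results, so I should check our own calls. I'll sequence *groEL*, *recA* and *gyrB* from every isolate, including those from rats, and build a bootstrapped tree with type strains and confirmed isolates. Anything on a neighbouring branch stays "*Streptobacillus* sp." unless average nucleotide identity to a type strain reaches 95–96%.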